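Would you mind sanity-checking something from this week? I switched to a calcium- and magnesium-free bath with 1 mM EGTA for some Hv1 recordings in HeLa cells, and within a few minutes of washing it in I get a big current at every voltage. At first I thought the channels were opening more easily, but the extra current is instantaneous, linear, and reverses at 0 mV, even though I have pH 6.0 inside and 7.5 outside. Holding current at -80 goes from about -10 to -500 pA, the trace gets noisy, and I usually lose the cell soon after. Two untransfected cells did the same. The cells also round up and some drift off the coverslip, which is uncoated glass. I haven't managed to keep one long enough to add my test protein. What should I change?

Put the magnesium back. This is almost certainly leak caused by removing all the divalent ions, which both seals and cell attachment depend on. Hv1 would activate with time and reverse near -87 mV in your solutions, whereas your current is linear, reverses at zero and appears in untransfected cells. Divalent removal can also open endogenous nonselective channels, but the noise and cell loss point to failing seals, and restoring divalents helps with both.

For the next attempt, I'd do the following.

1. Add 2 to 3 mM magnesium chloride and leave EGTA out of the main bath. It removes the trace zinc that inhibits Hv1, but can shift activation so far negative that an activating protein has no further effect.
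2. If seals remain fragile and you don't need zero calcium, also add 1 mM calcium chloride. In any bath with 1 mM EGTA, use 2 mM, leaving about 1 mM free, and readjust the pH, because calcium binding releases protons.
3. Coat coverslips with 0.1 mg/mL poly-lysine for about 30 minutes, rinse well, and plate the day before. This helps attachment but won't cure the leak by itself.
4. Seal and break in using your usual bath, then switch gently, at about 0.5 to 1 mL per minute. Add protein only after holding current has stayed near -10 to -20 pA for three to five minutes.

Try the new bath on a couple of untransfected cells first. If they hold for ten minutes, you are ready. If they still leak, switch between two reservoirs of your old bath to test for mechanical disturbance, and check that the old and new osmolalities match. Should the experiment require no divalents at all, apply that solution locally for a few seconds at a time, with untransfected controls.

Before using the test protein, exchange it into the final bath and run a vehicle control, since EDTA or a different pH in its storage buffer could change Hv1 currents by itself. Masking by chelators varies with cell type, so check it in your HeLa cells by comparing plain bath, protein, 1 mM EGTA and both, with magnesium throughout. A response lost in EGTA could mean either zinc removal or saturated gating, which the weakly zinc-binding H140A mutant and a binding assay can help separate.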